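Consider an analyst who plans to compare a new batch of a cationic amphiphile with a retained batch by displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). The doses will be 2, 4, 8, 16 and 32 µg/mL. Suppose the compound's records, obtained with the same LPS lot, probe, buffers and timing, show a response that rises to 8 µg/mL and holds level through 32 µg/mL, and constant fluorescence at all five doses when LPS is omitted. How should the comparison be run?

A displacement curve is normally read by following its rise to a plateau, and that reading is appropriate here. It fails with certain surfactant-like compounds, notably monocationic α-hydrazido acid amphiphiles, whose fluorescence climbs until about the minimum inhibitory concentration and then drops. For those compounds, high doses can understate binding. The analyst's compound, however, already has a stable plateau and a flat LPS-free signal over the planned range, under the very conditions to be used. No further range-finding is needed.

The comparison proceeds as follows.

1. Prepare the LPS and probe as in the recorded method. A workable recipe uses solutions of LPS at 20 µg/mL and probe at 4 µg/mL in phosphate-buffered saline with 1 mM EDTA, mixed into 50 mM Tris, pH 7.4.
2. Stir for 2 hours at 37 °C to let the probe associate with the LPS.
3. Add each batch to replicate portions at the five planned doses. Leave one set of portions without compound, and give another set 60 µg/mL colistin.
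4. Stir for a further 30 minutes, then read at 580 nm excitation and 620 nm emission.
5. Calculate each response as 100 × (F − F0)/(Fref − F0). Here F is the sample reading, F0 comes from the portions without compound, and Fref comes from the colistin portions.
6. Plot response against dose for both batches, and fit each curve using all five doses.

The two regions of the curve supply different information. The rising region is sensitive to a difference in potency between batches, while the plateau gives the maximum response relative to colistin. The analyst should compare both, and conclude that the batches behave alike in this assay if the curves agree within the laboratory's usual acceptance limits.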